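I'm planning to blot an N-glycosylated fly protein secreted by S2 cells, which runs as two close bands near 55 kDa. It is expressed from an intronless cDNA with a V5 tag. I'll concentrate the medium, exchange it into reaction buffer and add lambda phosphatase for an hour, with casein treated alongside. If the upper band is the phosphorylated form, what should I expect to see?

Alternative splicing is the usual worry with two bands, but your intronless construct makes that unlikely. What catches my eye is that you'll be looking for the loss of a small group from a molecule that still carries bulky ones. These might drown out a slight change in mobility, or they, or the protein's fold, might keep an enzyme from its target.

Your bulky groups are the N-glycans, so even if you're right about the upper band, you could see either one band or an unchanged pair. With casein shifting nicely next door, an unchanged pair could persuade you to abandon a correct idea.

A glycoprotein's two bands can resist phosphatase, resist PNGase F, and still merge when given both. That rests on one overexpressed Golgi protein, so for yours it is only a suspicion. To check, prepare four identically denatured aliquots: no enzyme, each enzyme alone, and PNGase F followed by phosphatase. Add nonionic detergent before the enzymes, include protease inhibitors and omit phosphatase inhibitors. Confirm that deglycosylation worked, since some core-fucosylated insect glycans resist PNGase F. Then see whether adding phosphatase closes the gap left by PNGase F alone. If it does, with the total signal preserved, phosphorylation is the probable explanation.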